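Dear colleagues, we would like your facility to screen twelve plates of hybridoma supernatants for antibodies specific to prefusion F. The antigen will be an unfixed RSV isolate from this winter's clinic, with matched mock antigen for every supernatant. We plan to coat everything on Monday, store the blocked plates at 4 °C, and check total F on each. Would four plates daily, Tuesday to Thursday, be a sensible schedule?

Thank you for the details. Hits against host-cell proteins would be most people's worry, but your mock antigen covers those.

What catches my eye is that the schedule treats preparations stored for different times as interchangeable. Preservation can shift a mixture of molecular forms without visibly depleting it. Biophysicists meet this with dye-labelled EF-Tu protein, which sometimes, inexplicably, gives a distorted count of open and compact molecules after freezing.

If your prefusion F dwindles during the week, you could discard the very clones you want, especially on Thursday.

Many RSV clinical isolates survive 4 °C less well than 20 °C. In a sensitive one, a single day costs much of the prefusion signal, yet your total F check would pass. That evidence is thin and concerns suspensions, so advance coating needs a pilot on plates, at both temperatures, from baseline through 72 hours. Without one, please coat four plates each morning for one to two hours at 20 °C, and we will run them directly after blocking. Reserve triplicate wells on each for prefusion-specific AM22, alongside your total F control.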